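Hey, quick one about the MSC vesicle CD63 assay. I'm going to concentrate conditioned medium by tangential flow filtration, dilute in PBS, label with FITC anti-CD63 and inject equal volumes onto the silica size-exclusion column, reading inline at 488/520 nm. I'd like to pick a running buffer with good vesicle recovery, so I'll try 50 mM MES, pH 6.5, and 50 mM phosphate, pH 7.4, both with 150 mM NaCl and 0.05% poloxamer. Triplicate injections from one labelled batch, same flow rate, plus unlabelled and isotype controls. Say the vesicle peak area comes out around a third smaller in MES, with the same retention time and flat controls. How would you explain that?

A fluorescein molecule on a bound antibody starts in PBS near pH 7.4, mostly as the bright dianion. After injection, its vesicle runs ahead of the sample's small buffer ions and is soon surrounded by running buffer. The dye sits on the outside of the vesicle and exchanges protons almost instantly, so its brightness at the detector is set by the running buffer's pH.

Fluorescein has a pKa near 6.4, and its protonated form is much dimmer under 488 nm excitation. Roughly 90% is dianion at pH 7.4, against roughly 55% at pH 6.5. Allowing for some monoanion emission and a small pKa shift on conjugation, the same amount of dye should give roughly 30 to 40% less signal in MES. That is enough to account for the whole difference. Retention time would be unchanged, and the unlabelled and isotype controls would stay flat because they put essentially no dye in the peak.

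Real loss is also conceivable, if vesicles stick to the silica or shed antibody during their minutes at pH 6.5. However, both buffers contain the same NaCl and poloxamer, vesicles and silica remain negatively charged, and such mild acidity rarely strips a bound antibody. These losses would have to approach a third to explain the result, and the expected dimming leaves little for them to explain.

The smaller peak most likely reflects dimmer FITC at pH 6.5, with similar vesicle recovery in both buffers. This can be confirmed by collecting both peaks, bringing them to the same pH and volume, and rereading fluorescence, which should then nearly match. Alternatively, the areas can be corrected using the antibody's brightness in each buffer without the column, or recovery can be compared by light scattering. Phosphate is the sensible choice for FITC sensitivity, but these data do not show that it recovers more vesicles.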